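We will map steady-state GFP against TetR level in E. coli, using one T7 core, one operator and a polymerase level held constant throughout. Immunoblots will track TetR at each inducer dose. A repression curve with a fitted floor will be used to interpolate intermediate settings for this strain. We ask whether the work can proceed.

Reviewer's comment: Inducer saturation could imitate a floor, but the blots will distinguish the two.

A fixed value for an inhibited state invites scrutiny, since surviving activity can swell as stimulation increases. Cells whose p53 regulator is restrained by a viral protein, for instance, still induce its targets under severe DNA damage, probably through residual p53.

The equivalent error here requires drive to change. Repressed T7 promoters leak by an operator-specific coefficient times polymerase level over the core's activation constant, so a constant floor fails when carried between cores or polymerase levels. This proposal fixes all three quantities. The leak is therefore a constant, which the fitted floor already captures. Run the titration and interpolate as proposed.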